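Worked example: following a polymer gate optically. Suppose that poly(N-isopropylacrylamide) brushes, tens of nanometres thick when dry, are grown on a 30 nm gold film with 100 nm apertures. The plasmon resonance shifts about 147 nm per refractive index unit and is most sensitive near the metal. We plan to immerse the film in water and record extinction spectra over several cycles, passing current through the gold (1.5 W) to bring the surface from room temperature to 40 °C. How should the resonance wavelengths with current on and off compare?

The plasmon resonance moves to longer wavelengths when the refractive index near the gold rises. At room temperature, the brushes are swollen with water and extend well away from the surface. Above about 32 °C, they expel water and collapse, concentrating polymer, with an index of roughly 1.5, where the field is strongest and displacing water, with an index of 1.33. Heating to 40 °C crosses this transition.

For a rough estimate, suppose that collapse raises the effective index sensed by the plasmon by 0.02 to 0.05. Multiplying by 147 nm per unit gives a red shift of about 3 to 7 nm, with the exact value depending on brush thickness and swelling.

Could warming the water itself account for such a shift? Its index falls by roughly 0.0001 per degree, so a rise of 15 to 20 degrees lowers it by about 0.002. That corresponds to a blue shift of about 0.3 nm, which is at least roughly ten times smaller than the polymer signal and in the opposite direction. It trims the observed shift slightly and cannot mimic collapse.

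The resonance should therefore lie a few nanometres further to the red with the current on. When the current is switched off, the film cools, the brushes swell again and the resonance returns to its starting wavelength, repeating with each cycle.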